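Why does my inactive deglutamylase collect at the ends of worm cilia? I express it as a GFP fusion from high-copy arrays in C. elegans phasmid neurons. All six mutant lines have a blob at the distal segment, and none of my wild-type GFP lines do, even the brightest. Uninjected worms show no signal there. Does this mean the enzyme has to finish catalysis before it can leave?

What stands out is high-copy GFP in a tiny compartment. Many GFPs weakly bind each other, so a mutant that gathers locally may get stuck through its tag while wild type never does. Six lines repeat that risk, and uninjected worms only measure background.

Replace GFP with an unrelated monomer, such as wrmScarlet, in both otherwise identical constructs. Check wild-type function and compare tip-to-shaft intensity for all four at similar expression. A mutant-specific blob in both colors deserves mechanistic work. A green-only blob is probably artifactual, which staining untagged mutant can check.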